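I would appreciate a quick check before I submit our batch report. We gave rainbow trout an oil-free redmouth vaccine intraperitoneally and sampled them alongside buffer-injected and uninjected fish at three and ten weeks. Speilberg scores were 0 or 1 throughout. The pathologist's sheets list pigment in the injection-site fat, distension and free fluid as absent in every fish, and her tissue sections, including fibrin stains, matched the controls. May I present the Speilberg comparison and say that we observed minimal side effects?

Yes, you may. Low Speilberg scores mislead when trout have pigment without adhesions, or fluid or microscopic fibrin that the scale does not register. Your pathologist looked for each of these on both dates and found nothing beyond background, so the low scores fairly describe these fish.

Compare the groups at each date with Kruskal–Wallis and Dunn's tests as usual, and attach her findings as numbers affected out of numbers examined. Then state that this batch produced minimal observed side effects at three and ten weeks.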